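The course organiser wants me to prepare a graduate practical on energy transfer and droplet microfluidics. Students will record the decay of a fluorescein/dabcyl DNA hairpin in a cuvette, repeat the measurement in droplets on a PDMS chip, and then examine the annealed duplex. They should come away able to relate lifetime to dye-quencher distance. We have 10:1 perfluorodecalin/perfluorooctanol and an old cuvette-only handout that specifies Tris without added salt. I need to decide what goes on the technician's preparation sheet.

The line I have to change is the buffer. The old handout works because this hairpin's cuvette decay doesn't change between low salt and 150 mM NaCl. Put it into droplets in our oil mixture, though, and low salt distorts the decay. Students would get two answers for one molecule, and might explain the gap as a fact about its normal dye-quencher distance. Rehearsing only in cuvettes would never show me the problem.

At 150 mM NaCl, the chip and the cuvette agree for the hairpin and also for the duplex. That lets the class concentrate on energy transfer.

The sheet should ask for 25 mM Tris, pH 7.5, containing 150 mM NaCl and 0.2 mM MgCl2, with labelled DNA at a final 1 µM. Both DNA samples should be equilibrated beforehand. Every aqueous syringe gets this buffer, so that nobody dilutes the salt with a water stream. If students ask why droplets differ, I'll say the water-oil interface is the likely explanation.

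I'm replacing the old recipe and putting only the 150 mM NaCl buffer on the benches.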